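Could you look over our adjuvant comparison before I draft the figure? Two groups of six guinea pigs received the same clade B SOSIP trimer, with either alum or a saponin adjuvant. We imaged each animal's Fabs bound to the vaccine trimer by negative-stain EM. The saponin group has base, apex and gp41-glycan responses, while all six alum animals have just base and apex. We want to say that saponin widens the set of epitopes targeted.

Complex Fabs from all twelve animals with a second, related trimer, in separate reactions, before comparing adjuvants. Use a stable, native-like one that neither group received and both recognize in ELISA. The vaccine trimer alone can leave gp41 antibodies unseen, even throughout a whole group. Hold incubation conditions and particle numbers similar, then compare groups on each probe and on each animal's combined epitopes. Retain the original maps, since the new probe may lose apex responses. If gp41-glycan antibodies emerge with alum, your difference may reflect dominance or detectability rather than which antibodies were elicited.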